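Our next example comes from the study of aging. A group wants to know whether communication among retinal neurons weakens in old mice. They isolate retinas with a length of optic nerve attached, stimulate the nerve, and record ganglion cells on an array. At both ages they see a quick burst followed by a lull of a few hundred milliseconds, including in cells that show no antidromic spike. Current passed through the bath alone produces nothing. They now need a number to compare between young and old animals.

Most of us would count the spikes in the burst and call that coupling strength. But suppose stimulating the nerve briefly makes cells more excitable. That could happen without an antidromic spike, and a bath pulse would miss it. You might then report an age difference in excitability as a difference in connections.

So give the burst and the lull a test each. At both ages, take cells firing above 1 Hz and deliver 100–200 shocks before and during gap-junction blockade with 100 µM meclofenamic acid. Start with a bin from 0 to 10 ms and double the edges out to 640 ms. Bootstrap trials against the preceding 320 ms, with Bonferroni correction.

If the lull goes and the burst stays, the drug has acted, and the burst is unsuitable as a coupling score. Compare the lull instead, checking separately that 100 µM picrotoxin plus 1 µM strychnine removes it. It then reflects the whole inhibitory feedback route.

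The excitability account rests on modest, indirect salamander evidence, so let the mouse recordings decide which phase you use.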